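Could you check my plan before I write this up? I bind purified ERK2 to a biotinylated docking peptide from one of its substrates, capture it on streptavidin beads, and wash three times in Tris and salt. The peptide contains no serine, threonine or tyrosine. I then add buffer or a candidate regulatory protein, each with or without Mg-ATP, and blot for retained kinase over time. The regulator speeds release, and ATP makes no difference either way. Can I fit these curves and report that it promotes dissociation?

Yes, fit the curves you have. Washing can mislead when a kinase has stalled after transferring phosphate and its regulators control the departure of the resulting ADP. Stripping that ADP lets ATP bypass regulation, so such complexes need reloading first. Your peptide has no residue that ERK2 can phosphorylate. This is a docking complex with no catalytic intermediate to restore, and ADP preloading is unnecessary.

1. Confirm that the bands lie in the linear range of detection and that the peptide stays on the beads.
2. Use equal amounts of beads and express retained ERK2 relative to time zero.
3. Fit each independent replicate to F(t) = P + (1 − P)exp(−kt), where k is the apparent release rate constant and P is the fraction that resists release.
4. Compare the regulator with buffer, titrate it, and include an unrelated protein as a specificity control.

Report that the regulator promotes loss of ERK2 from the docking peptide independently of ATP. To learn whether it merely prevents rebinding to the beads, compare it with an excess of free peptide.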